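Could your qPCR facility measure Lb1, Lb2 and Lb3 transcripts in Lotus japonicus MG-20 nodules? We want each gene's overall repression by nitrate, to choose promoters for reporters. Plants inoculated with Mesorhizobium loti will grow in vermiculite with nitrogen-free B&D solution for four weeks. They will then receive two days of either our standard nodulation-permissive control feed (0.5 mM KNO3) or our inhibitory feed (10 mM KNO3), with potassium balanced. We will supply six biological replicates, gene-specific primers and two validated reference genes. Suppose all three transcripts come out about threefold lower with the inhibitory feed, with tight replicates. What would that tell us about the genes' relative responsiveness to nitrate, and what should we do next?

A fold change depends on where you start, so consider what the control plants experience. After four weeks without supplied nitrogen, they suddenly receive 0.5 mM nitrate. That sounds small beside 10 mM, but high-affinity uptake and nitrate signalling operate at tens to hundreds of micromolar. A 50 mL feed supplies 25 micromoles, or 0.35 mg of nitrogen, to small plants containing perhaps a milligram or two each. A feed that permits nodulation can therefore still change transcription.

This matters because your comparison covers only the step from low to high nitrate. Imagine that one gene ignores the control feed while another has already fallen by half. If both then fall threefold, their overall repression is threefold and sixfold, yet your results look identical. We don't know that this happens, but tight replicates cannot exclude it.

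Other explanations are less troubling. The leghaemoglobin sequences are similar, but gene-specific primers deal with that. Their transcripts are very abundant, so a threefold drop stays far above the detection limit. Two validated references make a shared normalisation error unlikely, and potassium is balanced. Two days should also allow substantial transcript turnover. What is missing is an untreated baseline, which costs only six more samples and must be harvested alongside the others so that nodule age matches.

Yes, we can measure them. That result would convincingly show similar repression between 0.5 and 10 mM, but would leave overall responsiveness unresolved. Add six replicates kept nitrate-free, with potassium balanced and the same harvest, and choose promoters from each gene's drop between zero and 10 mM. Unequal responses to the control feed are a plausible risk, though I cannot say they will occur.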